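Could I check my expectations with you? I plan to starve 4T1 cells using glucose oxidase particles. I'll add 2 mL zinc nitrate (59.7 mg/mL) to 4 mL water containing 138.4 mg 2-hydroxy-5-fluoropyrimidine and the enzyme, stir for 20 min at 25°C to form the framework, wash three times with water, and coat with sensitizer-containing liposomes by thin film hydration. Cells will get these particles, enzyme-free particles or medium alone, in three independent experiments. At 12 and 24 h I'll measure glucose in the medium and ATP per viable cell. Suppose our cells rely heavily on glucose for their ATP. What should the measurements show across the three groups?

Let's draw the three wells and ask what really cancels. Glucose oxidase consumes glucose and oxygen to make gluconic acid and hydrogen peroxide. Brief aqueous encapsulation at room temperature should leave useful activity, and although lipid slows glucose entry, we have many hours for uptake and particle breakdown.

First, zinc, the fluorinated linker and the sensitizer could lower ATP themselves. They appear in both particle groups, so at matched carrier dose, with light excluded, their effects should largely cancel. They would hide the enzyme's effect only if the carrier alone were substantially toxic, which our medium-only comparison will reveal.

Second, cellular glucose consumption does not quite cancel. Control cells keep growing and feeding, while treated cells slow down or die. To reverse the ranking, that lost consumption would have to exceed the enzyme's contribution. This could happen with dense cultures and a very low dose, but an effective starvation dose should keep removing glucose even after the cells stop.

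Third, only the enzyme wells generate much peroxide, one molecule per glucose oxidised. If our glucose kit detects peroxide, any that remains will read as extra glucose against clean standards. Cells and any pyruvate in the medium remove much of it, and a blank lacking the kit's oxidase will show the remainder. Peroxide also lowers ATP, potentially substantially, so it reinforces the expected direction while complicating the explanation.

We should therefore see the lowest medium glucose and the lowest ATP per viable cell with enzyme particles, generally more clearly at 24 hours than at 12. Enzyme-free particles should sit close to medium alone, with both showing ordinary glucose consumption. The ATP drop may level off if only the fittest cells survive. To say how much of it is starvation rather than peroxide injury, we would add a catalase arm.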